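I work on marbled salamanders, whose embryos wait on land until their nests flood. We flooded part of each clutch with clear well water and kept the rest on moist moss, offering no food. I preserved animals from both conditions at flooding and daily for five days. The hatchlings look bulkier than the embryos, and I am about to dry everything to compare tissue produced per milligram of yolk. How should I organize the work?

Look inside the guts of both hatchlings and embryos first, because drying will destroy your best evidence of whether they lived on yolk alone. Photograph each underside through a dissecting microscope, slit the body wall where it hides the gut, and log yolk, foreign items and feces in separate columns.

Clear water can carry tiny organisms and debris that only the hatchlings can reach. Frog larvae can have full guts after two unfed days, although support for that is limited, and only your specimens can show whether salamanders behave similarly. If swallowed material provides a fraction f of the measured gain, apparent efficiency is multiplied by 1/(1 − f).

Next, identify the earliest day with foreign contents or feces suggesting a meal, and base your comparison on preceding days. Dry tissue and yolk separately, keeping other gut contents out of both. For each clutch and condition, divide tissue added since flooding by yolk used. Cleaning out later animals won't rescue them, since digested food may already be tissue. If the extra bulk develops only after ingestion starts, list feeding alongside yolk use as a possible cause.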